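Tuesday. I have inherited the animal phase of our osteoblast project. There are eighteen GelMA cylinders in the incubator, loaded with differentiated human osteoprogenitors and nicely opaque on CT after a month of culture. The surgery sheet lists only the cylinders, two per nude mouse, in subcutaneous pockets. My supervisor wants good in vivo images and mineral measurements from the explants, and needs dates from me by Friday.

The usual plan is to wait two months for more mineral, but that assumes it grows. With no BMP-2, ours could resorb and be mostly gone from about week 5. I will scan in weeks 1, 2 and 3 and harvest by week 3. If my supervisor needs a lasting target, we must add BMP-2 at implantation. Evidence for the timing is slim, so I will first scan a few pilot implants weekly through week 5, comparing calibrated volume times density with each one's baseline.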